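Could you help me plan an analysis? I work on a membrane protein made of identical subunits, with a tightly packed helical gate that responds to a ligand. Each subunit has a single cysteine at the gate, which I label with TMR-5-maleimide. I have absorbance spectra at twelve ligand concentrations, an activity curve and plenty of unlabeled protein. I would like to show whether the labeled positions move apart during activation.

The customary analysis equates more 520 nm dimer absorbance with closer sites, but here that could reverse your conclusion. Your dyes are tethered so closely that a packed gate may prevent face-to-face stacking, while a wider, looser gate permits it. How general this behavior is remains unknown, so assign A520/A554 using states you can identify independently. Then measure proximity as follows.

1. Make batches with 0.05–0.1 and 0.4–0.6 dye per subunit, so that labeled oligomers carry mainly one dye or several.
2. Titrate each and measure anisotropy, r = (IVV − G·IVH)/(IVV + 2G·IVH). V and H denote polarizer settings, excitation first, and G = IHV/IHH.
3. Confirm that the sparse batch barely changes and that mean lifetimes agree across all samples. Otherwise, dye mobility or quenching could explain your signal.
4. Examine the anisotropy gap between batches. Neighboring dyes exchange energy by homo-FRET and depolarize the emission, so a narrowing gap means separation.
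5. Fit separate sigmoids to anisotropy and the absorbance ratio, and compare their midpoints with your activity curve. Base your claim about movement on anisotropy, without quoting distances.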